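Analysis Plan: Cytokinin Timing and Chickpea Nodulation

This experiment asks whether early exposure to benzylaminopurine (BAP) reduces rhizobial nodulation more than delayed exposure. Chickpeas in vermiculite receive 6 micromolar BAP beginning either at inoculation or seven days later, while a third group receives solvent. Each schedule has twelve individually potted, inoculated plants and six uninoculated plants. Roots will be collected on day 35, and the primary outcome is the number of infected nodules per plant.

Infection will be defined by cell contents. Both BAP schedules allow time for rhizobium-free pseudonodules to develop pink centres and peripheral vasculature, so scoring either feature could understate inhibition.

All nodule-like structures will be counted. Up to twenty per plant will be selected at random, with pink structures equally eligible, and sectioned centrally at 100 micrometres in 3% agarose. Staining in 0.05% toluidine blue, pH 4.4, will be timed to distinguish inoculated solvent references from uninoculated BAP references. Uninoculated solvent plants will monitor contamination.

A positive score requires large central cells containing dark purple material. A negative score requires several sections showing only smaller cells with unstained interiors, disregarding walls. Decayed structures will be reported as unscorable.

Each plant's outcome will equal its total count multiplied by the infected proportion of its scorable sample. Proportions will never be shared across schedules. Differences between inoculated groups will be reported with confidence intervals and interpreted as infection, without inferring fixation.

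Because support for pink pseudonodules is limited and qualitative, agreement between colour and staining will also be tabulated for each group.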